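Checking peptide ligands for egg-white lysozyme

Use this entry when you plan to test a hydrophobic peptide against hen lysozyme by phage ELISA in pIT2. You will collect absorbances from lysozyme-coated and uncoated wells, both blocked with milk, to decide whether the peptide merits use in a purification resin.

1. If the clone binds milk wells and non-displaying phage do not, replace its 27-residue His/myc linker with three alanines. The tagged linker can make selective peptides look nonspecific.
2. Titrate both versions at matched virion numbers on both surfaces, with non-displaying controls for each. Shortening lowers background and retains binding for one human IgG ligand, but lysozyme ligands need checking.
3. Detect with anti-phage antibody, because recloning removes the tags.
4. Adopt the short spacer if background drops and lysozyme wells stand out better across dilutions, even if both signals fall.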